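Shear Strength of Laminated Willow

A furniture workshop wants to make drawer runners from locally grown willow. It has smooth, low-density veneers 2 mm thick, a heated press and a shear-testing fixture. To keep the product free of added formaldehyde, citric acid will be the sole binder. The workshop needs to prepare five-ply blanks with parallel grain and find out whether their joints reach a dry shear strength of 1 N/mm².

Most people would begin by wetting both sides of each joint, as with many glues. With citric acid alone, this can make poplar delaminate severely, so it could give willow an undeserved failure. Build each joint from one coated face and one bare face.

Spray the tops of four sheets with 50% aqueous citric acid at 134 g/m², mark them, and dry the veneers for six hours at 60 °C. Stack them with the marks upward and cover them with an uncoated fifth sheet. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. Close contact matters because the acid bonds by forming esters with the wood's own polymers. Examine sawn edges before measuring shear.

These are unoptimised poplar settings, and the case against coating both faces is qualitative. Check willow by making replicate blanks with the full dose on one face, half on each and the full dose on each, all dried and pressed alike.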